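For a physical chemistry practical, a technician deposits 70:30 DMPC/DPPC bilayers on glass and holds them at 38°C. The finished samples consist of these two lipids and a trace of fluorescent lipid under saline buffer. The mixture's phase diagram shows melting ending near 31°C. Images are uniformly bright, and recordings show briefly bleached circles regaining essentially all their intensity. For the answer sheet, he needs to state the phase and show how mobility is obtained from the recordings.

Begin with the origin of the diagram. A two-lipid mixture melts over an interval, with gel and liquid coexisting until the last gel disappears. Recording that endpoint for each composition traces an upper boundary. A sample above it should be liquid, provided it is essentially the material for which the boundary was drawn.

That condition can fail when protein is coupled to anchor lipids. Bound neutravidin appears able to produce tiny gel domains several degrees above the expected endpoint, without spoiling uniform fluorescence or full recovery. Such surfaces call for atomic force images before and after binding and a diffusion comparison against fully fluid lipid. These samples contain only lipids and buffer, so there is no protein attachment to move the boundary, and the technician can proceed normally.

First, he locates 30% DPPC and 38°C on the diagram. The point lies about seven degrees above the boundary, in the liquid region.

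Second, he subtracts background from each recording and divides by the signal from a distant unbleached area, because imaging itself causes some fading.

Third, he reads the intensities before bleaching, immediately afterwards and at the final level. Only molecules free to move can be replaced, so the proportion of lost light that returns is the mobile fraction: R = (final − postbleach)/(prebleach − postbleach).

Fourth, he measures the circle's radius w and the time t at which half the eventual recovery has occurred. A random walker covers a distance that grows as the square root of time, which makes the diffusion coefficient proportional to w²/t. For a short, even, circular bleach, the relation is D = 0.224w²/t. Micrometres and seconds give D in µm²/s.

Finally, he averages over several spots. The answer sheet can identify the bilayer as fluid from the diagram, cite R near one as agreeing with that assignment, and give D as the probe's diffusion coefficient.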